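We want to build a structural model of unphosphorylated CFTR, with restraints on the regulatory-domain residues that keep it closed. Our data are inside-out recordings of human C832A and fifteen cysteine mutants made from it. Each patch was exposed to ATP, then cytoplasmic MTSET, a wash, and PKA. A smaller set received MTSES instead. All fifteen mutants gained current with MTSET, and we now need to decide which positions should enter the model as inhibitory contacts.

The restraints can be no better than the site assignments, so begin with what generates the current.

After leak subtraction, the baseline is I₀ = Nip, the product of channel number, unitary current and open probability. MTSET multiplies it by a background factor b and, assuming independence, a site factor s. Thus I₁ = bsI₀, and the fold increase is

F = I₁/I₀ = bs.

Treating every lasting gain as a contact assumes that b is one. In C832A, b is about two to three, with or without PKA, and the pre-PKA gain persists through washing. An irrelevant or unlabeled position can therefore triple, planting a false restraint. Since the parent has s = 1,

s = F(mutant)/F(parent).

A threefold rise implies s near one, whereas a fifteenfold rise, typical of a responsive site, implies about five. Estimate b from your own parent recordings, because the evidence is sparse and not consistent between labs.

Use traces with at least three minutes in 1 mM ATP, MTSET taken to a plateau from 50 µM with a check that more adds nothing, a wash in ATP, and a final plateau I₂ in 75 nM PKA. Retain only positions whose F significantly exceeds the parent's.

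Small baselines destabilize F, so also report A = I₁/I₂. Both currents contain roughly the same b, which cancels.

The same division cannot rescue MTSES data. At 50 µM, that reagent strongly and permanently inhibits the parent, leaving a small, error-prone divisor. Confirm this in your traces and set them aside.

Finally, a large s describes an adduct, which may merely disturb its neighbors. Before imposing a restraint, check in separate patches that excess stimulation vanishes after PKA, test the native side chain with alanine, and mimic the adduct with lysine. Agreement supports an inhibitory role but does not prove a contact, so keep the restraints soft.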